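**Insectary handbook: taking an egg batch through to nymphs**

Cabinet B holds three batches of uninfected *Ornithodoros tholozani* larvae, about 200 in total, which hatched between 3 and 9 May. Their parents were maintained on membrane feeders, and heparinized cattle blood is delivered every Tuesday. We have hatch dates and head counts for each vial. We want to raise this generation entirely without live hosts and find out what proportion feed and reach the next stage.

Feed these larvae by immersing them directly in blood overnight. The short membrane meal that suits their parents is likely to leave them unfed, apparently because they are too small to attach. Immersion removes that obstacle, and deaths are usually few, roughly one in ten or fewer.

1. Keep the vials dark at 25°C and 80% relative humidity until the larvae are 14–32 days past hatching. The last week of May suits all three batches. Earlier feeding has not been validated.
2. Check that the heparinized bovine blood is a week old or less and PCR-negative for *Borrelia*, because the stock must remain uninfected.
3. **Pipette 100 µL into a 1.5 mL conical microcentrifuge tube and place five larvae in the blood itself.** This direct contact is what matters most. Keep to five, as larger groups are unvalidated.
4. **Stand the tube in a 35°C water bath overnight.** Write down the start and finish times. The best duration is not known, and a shorter soak cannot be assumed to work.
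5. Withdraw the blood and wash the larvae three times with phosphate-buffered saline. Dry them on tissue so that they do not go into storage wet or sticky.
6. Give each engorged larva its own tube, so that its fate can be traced. Make two holes in the lid and cover them from inside with breathable tape to admit air and prevent escape.
7. Return the tubes to the conditions in step 1 for moulting. Offer unfed larvae a second meal seven days later, since some miss the first.
8. Divide the numbers engorged and dead by all larvae exposed, but divide the number moulted by those engorged. This separates feeding failure from developmental failure.

These settings are workable but may not be optimal, so run a few tubes and scale up once they yield nymphs. Those nymphs move on to Parafilm perforated with a 23-gauge needle.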